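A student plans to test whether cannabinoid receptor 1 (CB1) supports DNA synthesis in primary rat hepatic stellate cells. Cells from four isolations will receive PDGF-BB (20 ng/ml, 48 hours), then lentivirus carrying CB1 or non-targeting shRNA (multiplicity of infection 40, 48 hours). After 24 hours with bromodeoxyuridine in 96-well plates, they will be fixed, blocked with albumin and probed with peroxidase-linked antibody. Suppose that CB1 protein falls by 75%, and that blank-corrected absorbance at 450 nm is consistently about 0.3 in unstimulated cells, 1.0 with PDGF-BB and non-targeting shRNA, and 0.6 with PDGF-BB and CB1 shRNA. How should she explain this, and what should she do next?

The absorbance reflects peroxidase retained in each well, which should track total bromodeoxyuridine incorporation. Nonspecific antibody binding or endogenous peroxidase could contribute, and the antibody needs DNA denaturation, which kit fixatives usually provide. However, background would have to be large and differ between the two transduced groups to create a gap of 0.4. The roughly threefold PDGF-BB response is what a working assay should give, so this is unlikely. Wells without bromodeoxyuridine would confirm it.

Total incorporation also depends on cell number. If DNA synthesis per cell were unchanged, the result would require about 40% fewer cells, or more if some signal is background. Both groups receive the same PDGF-BB and viral dose, so general transduction toxicity should largely cancel. Fewer cells through slower division would support the hypothesis. Selective death would change the interpretation, and CB1 loss could affect survival, but death on that scale should be evident under the microscope.

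The remaining concern is an effect of the hairpin on another gene. The 75% fall in CB1 shows that the intended target was hit, but neither this nor the non-targeting control excludes sequence-specific side effects. This limits how firmly one hairpin can establish the mechanism, without making the direct explanation less reasonable.

She should report that CB1 knockdown lowers incorporation per well by 40%, removing roughly 57% of the increase above unstimulated cells, most likely because CB1 supports DNA synthesis under PDGF-BB stimulation. The remaining response could reflect residual CB1 or CB1-independent signalling. Next she should confirm the effect with a second hairpin or an shRNA-resistant CB1 rescue, measuring the percentage of labelled nuclei alongside cell counts and viability. Including both shRNAs without PDGF-BB would show whether CB1 also supports basal synthesis.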